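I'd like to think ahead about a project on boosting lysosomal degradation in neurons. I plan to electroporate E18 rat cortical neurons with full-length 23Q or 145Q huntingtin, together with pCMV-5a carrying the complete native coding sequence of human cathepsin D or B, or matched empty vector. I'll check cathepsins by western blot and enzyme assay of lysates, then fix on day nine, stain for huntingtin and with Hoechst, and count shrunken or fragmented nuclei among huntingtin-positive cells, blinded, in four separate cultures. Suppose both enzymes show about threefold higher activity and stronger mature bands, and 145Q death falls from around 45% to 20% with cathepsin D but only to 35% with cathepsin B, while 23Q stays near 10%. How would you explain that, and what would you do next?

My first question is whether the extra enzyme reaches lysosomes. A lysate assay could count misplaced precursor that activates in acidic assay buffer. However, the native sequences retain their targeting information, and mature forms arise mainly in acidic endolysosomal compartments. If sorting had largely failed, I would expect precursor accumulation or secretion without stronger mature bands. Threefold overexpression with increased maturation makes that an unlikely explanation.

Could the death count mislead me? Clearance might push some neurons below the huntingtin staining threshold, but losing healthy, well-cleared cells from the denominator would tend to hide protection. Without protection, I would expect about 45% death, as with matched empty vector.

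I would read this as protection by increased lysosomal protease activity, with cathepsin D removing roughly 70% of the excess death above 23Q and cathepsin B roughly 30%. The likeliest explanation is that D is more limiting for mutant huntingtin clearance or cuts it more productively. Equal fold increases need not mean equal activity against huntingtin, and B may leave more toxic fragments.

Next I would measure full-length huntingtin, fragments, aggregates and turnover, using a co-transfected marker to identify cells. Catalytically inactive mutants would test whether rescue requires proteolysis, and blocking autophagy would test the delivery route.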